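Ion depth profiles are often used to compare how strongly simulated membranes bind calcium. However, water and lipid headgroups mingle, so a free ion can lie as deep as a bound one. Models that bind very differently then look alike until direct contacts with lipid are counted.

Whole-fly PCR is used to estimate trypanosome infection in tsetse. It also registers parasite remains from recent meals, making uninfected flies look infected. Testing only the head and mouthparts avoids much of this residue. The two cases share a logical gap, in that being in the vicinity is accepted as proof of association.

**Exercise**

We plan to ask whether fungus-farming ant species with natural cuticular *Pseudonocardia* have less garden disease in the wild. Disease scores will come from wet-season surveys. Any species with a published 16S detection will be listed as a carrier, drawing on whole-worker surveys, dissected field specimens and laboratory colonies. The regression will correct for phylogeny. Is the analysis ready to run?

**Solution**

A whole worker, like a whole fly, brings its gut into the tube. Several lineages carry nearly identical *Pseudonocardia* there instead of on the cuticle. Just as depth profiles make unlike membranes look similar, these records make unlike ants look similar. Misclassified species could conceal a protective effect or create a spurious one.

Laboratory records fail in a way that finer sampling cannot repair. Captives may really bear cuticular *Pseudonocardia* that wild conspecifics lack, and long retention in *Acromyrmex* does not validate other genera.

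First audit each record for tissue, time in captivity, detection method and colony replication. Accept carriers on consistently positive field cuticles. Let adequately sampled field negatives overrule captive positives, and mark species with only captive or whole-ant evidence as unknown. Then run the regression with sporadic carriers coded both ways.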